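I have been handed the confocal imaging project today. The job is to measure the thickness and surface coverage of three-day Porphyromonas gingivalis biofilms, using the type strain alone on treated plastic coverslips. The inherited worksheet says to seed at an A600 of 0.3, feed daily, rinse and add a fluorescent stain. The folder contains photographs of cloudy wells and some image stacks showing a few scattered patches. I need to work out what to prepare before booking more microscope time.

An image stack like these records whatever grew, attached and then survived the rinse. Cells that merely floated or settled are mostly gone before imaging. So cloudy wells and nearly empty images can go together, and they make me suspect attachment.

My instinct is to load more cells, but with this organism on bare plastic, a heavy start can reduce or even prevent a biofilm. Using a microscope as the readout does not change that. I should go down to 0.01 first, which is enough to establish despite daily feeding. Perhaps crowded cultures run out of nutrients or form loose sediment, but the cause is unknown.

I will put brain heart infusion with hemin and menadione into the chamber at least 48 hours ahead. Then I will wash a 48-hour anaerobic culture once in PBS and take it up in that medium. My stock volume is the target density times the final volume, divided by the stock density. If the stock reads 0.8, I need 0.25 mL made up to 20 mL. The coverslips get 72 anaerobic hours, a daily exchange of about three-quarters of the medium, and one gentle PBS rinse.

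Since the trend is only one lab's unmeasured observation, I cannot assume that 0.3 explains our images. I will set up 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures. Crystal violet on rinsed spares, minus a medium-only coverslip, will let me choose without spending microscope time. Species-specific qPCR will be my cross-check, though it also picks up dead cells and free DNA.

If I see cloudy wells over bare plastic again, I will try lower before higher. If the wells stay clear, I will check the culture's viability and the chamber. Should we switch to glass for better optics, I will need to repeat the series.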